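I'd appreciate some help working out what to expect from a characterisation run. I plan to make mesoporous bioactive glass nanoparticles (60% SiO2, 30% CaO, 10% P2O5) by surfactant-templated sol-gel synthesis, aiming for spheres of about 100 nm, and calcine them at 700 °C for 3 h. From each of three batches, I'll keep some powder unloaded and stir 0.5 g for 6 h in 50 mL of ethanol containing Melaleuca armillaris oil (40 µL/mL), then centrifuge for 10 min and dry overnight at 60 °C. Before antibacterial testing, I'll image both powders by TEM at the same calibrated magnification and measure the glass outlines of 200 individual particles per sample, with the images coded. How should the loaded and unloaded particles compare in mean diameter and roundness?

The size and shape of these particles are set during sol-gel synthesis and calcination. Heating to 700 °C removes the surfactant and consolidates the glass into a rigid network with pores a few nanometres wide. During loading, the oil components diffuse into those pores and adsorb on the surfaces. The framework does not swell as a polymer particle might, so filling it leaves the outer dimensions unchanged.

The step that could conceivably alter the outlines is the six-hour soak, since bioactive glass releases calcium and dissolves or grows calcium phosphate in aqueous media. That chemistry needs water, however, and is very slow in ethanol. A 5% loss of diameter would mean removing about 14% of each particle's volume, far more than this treatment should dissolve. Stirring, centrifugation and drying at 60 °C are also much too mild to deform or sinter the glass.

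In TEM, the edge you measure comes mainly from the silicon, calcium and phosphorus-containing framework. Any surface oil gives much weaker contrast, and its more volatile components will be lost during drying or in the microscope vacuum. Loaded particles may show less distinct pores, a faint film or more clumping, but these do not change the glass outlines of individual particles.

You should therefore expect essentially the same mean diameter and roundness in both powders: about 100 nm and close to spherical, if the synthesis meets its target. As a rough guide, a particle-to-particle standard deviation of 15 nm would give a standard error of about 1 nm for each mean of 200, so differences of 2 to 3 nm would be unremarkable. Compare loaded with unloaded powder within each batch, treating the three batches as your replicates. Matching outlines will show that loading preserved the morphology, and are fully compatible with good oil uptake.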